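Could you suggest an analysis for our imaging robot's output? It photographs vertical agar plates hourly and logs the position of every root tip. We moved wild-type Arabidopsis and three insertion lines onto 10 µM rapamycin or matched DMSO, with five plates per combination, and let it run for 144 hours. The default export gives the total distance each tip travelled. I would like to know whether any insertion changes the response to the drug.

Export the tip positions over time, and cut each track into 24-hour pieces starting at transfer. On agar, rapamycin at this dose can stop inhibiting roots within a day or two, possibly because it precipitates. Your 144-hour distances could mostly reflect recovered growth, making the lines look alike.

For every line and day, calculate R = mean distance grown that day on rapamycin / mean distance grown that day by the same line on DMSO. Plot R against day, with uncertainty from the replicate plates.

If R climbs towards 1, compare all four lines over one shared window before the climb, probably 0 to 48 hours, and report recovery times separately. If it settles at a low level, the default export will do. Test the line-by-treatment interaction on log growth in your window, with plate as a random effect, and show the full curves.

Evidence for this fading is limited, so let your tracks decide. Look for precipitate in the photographs, and add about 0.6 µM AZD-8055, a stable TOR inhibitor, to the next run. Recovery on rapamycin alone points to the compound and should not be called resistance.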